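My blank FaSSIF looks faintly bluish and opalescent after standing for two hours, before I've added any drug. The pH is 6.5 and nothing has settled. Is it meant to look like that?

Yes, FaSSIF normally looks slightly opalescent after its two hour equilibration. The taurocholate and lecithin form tiny colloidal aggregates that scatter blue light most strongly. With the pH at 6.5 and nothing settling, it's ready to use.

Use it within 48 hours of preparation, kept at room temperature or 37 °C, and replace it if it turns milky or develops sediment. If you're measuring by UV, save some of the same batch for your blank and filter it like your samples, since the scattering raises the baseline a little.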